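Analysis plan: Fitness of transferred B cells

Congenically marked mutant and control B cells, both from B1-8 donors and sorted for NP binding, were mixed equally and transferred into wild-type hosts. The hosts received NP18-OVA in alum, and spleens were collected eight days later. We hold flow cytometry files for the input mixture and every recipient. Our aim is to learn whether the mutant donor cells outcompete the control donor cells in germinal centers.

The existing immunization suits this aim. Heavy haptenation becomes a problem when the outcome is the balance between hapten-specific and carrier-specific cells, since NP binders then leave so few rivals that greater dominance is hard to detect. Here both donor populations recognize NP. They share the avidity advantage and start at equal numbers, leaving either one room to gain. We will therefore analyze the experiment as a standard co-transfer.

We will gate live B220+ Fas+ GL7+ cells and separate the two donors from the host by their congenic markers. For each recipient, we will calculate a competitive index as the mutant-to-control ratio in germinal centers divided by that ratio in the input. We will test the log indices against zero with a two-sided, one-sample t test, treating each mouse as one observation.

The report will give the geometric mean index, its confidence interval and absolute donor counts. An index reliably above one will indicate a mutant advantage among NP-specific cells at day 8.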